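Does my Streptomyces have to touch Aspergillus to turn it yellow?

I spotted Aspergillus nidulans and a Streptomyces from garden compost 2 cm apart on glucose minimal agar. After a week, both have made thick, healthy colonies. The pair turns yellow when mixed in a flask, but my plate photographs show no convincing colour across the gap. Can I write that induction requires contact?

Not yet. Even minimal agar grows mycelium so dense that induction barely shows, possibly because each cell gets too little inducer. Pour salts agar with no added carbon or nitrogen and cut two 15 mm wells. Fill one with fungal minimal agar and the other with M79 agar, then inoculate each organism on its own plug. After about seven days at 30°C, look for yellow in the thin mycelium facing the bacterium, before they touch. The evidence comes from one pairing, so run your old plates alongside, with fungus-only controls for starvation colour.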